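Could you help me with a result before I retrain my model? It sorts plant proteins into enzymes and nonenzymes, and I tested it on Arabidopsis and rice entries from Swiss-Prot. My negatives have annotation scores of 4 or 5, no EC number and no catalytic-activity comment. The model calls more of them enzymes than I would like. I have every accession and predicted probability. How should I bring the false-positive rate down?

Even richly annotated proteins can be enzymes while lacking both fields, so some of those calls may be right. Before retraining, hide the predictions and gather current names, families, Gene Ontology terms and cautions for every negative. Screen for pseudoenzymes, inhibitors and noncatalytic subunits. Then grade each entry as enzyme (explicit catalytic annotation), likely enzyme (name or family only), nonenzyme (recognized noncatalytic role, no catalytic evidence) or uncertain. Compare mean probability and fraction flagged across grades. Enrichment in the first two suggests faulty labels. Calls on supported nonenzymes are the probable model errors to work on.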